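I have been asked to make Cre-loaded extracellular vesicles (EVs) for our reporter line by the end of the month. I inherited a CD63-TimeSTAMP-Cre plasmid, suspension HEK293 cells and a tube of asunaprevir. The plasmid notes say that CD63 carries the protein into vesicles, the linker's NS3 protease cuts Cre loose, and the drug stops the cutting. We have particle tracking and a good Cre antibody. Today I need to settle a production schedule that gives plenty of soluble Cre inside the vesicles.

My instinct is to load with the drug and wash it away afterward. But that needs cutting to resume in isolated EVs, and they stay almost entirely uncleaved even after days of warming. I should treat whatever I purify as final. Fortunately, cleavage appears slow enough that some fusion gets sorted before it is cut, with no inhibitor at all.

So I will leave asunaprevir out from transfection through purification, harvest at about 48 hours, and use or freeze the EVs directly. One small flask gets 3 µM drug as my uncleaved reference, and another gets unanchored Cre.

I will blot lysates and equal particle numbers, looking for free Cre near 38 kDa and fusion near 100 kDa. I can record free/(free + fusion), but free Cre per particle decides. Protease protection with and without detergent will tell me whether it is inside.

If I need more, I will reclone with a Synechocystis DnaB mini-intein carrying C1A and S155D. Delivery needs its own test, since loaded Cre must still escape the endosome.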